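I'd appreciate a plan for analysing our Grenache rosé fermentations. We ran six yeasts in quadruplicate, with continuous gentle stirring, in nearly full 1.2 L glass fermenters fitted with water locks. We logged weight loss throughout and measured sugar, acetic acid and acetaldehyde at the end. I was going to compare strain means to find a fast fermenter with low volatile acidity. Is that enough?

Your weight records come from CO2 escaping as sugar is consumed, while the end products reflect both the strain and the oxygen it receives.

Mixing becomes troublesome in 10 mL vials vented by needles, probably because it draws oxygen into very little liquid. Replicates there agree best with 5 mL left undisturbed. Shaking that volume usually trims acetic acid, while shaking 3 mL produces excessive acetic acid and acetaldehyde, though mean CO2 curves track larger shaken vessels. Not every laboratory finds this, so test both ways if you ever miniaturise.

Your fermenters are nearly full and water-locked, which leaves stirring no continuing air supply to draw on. Go ahead as planned.

1. Verify that sugar finished under 1.5 g/L.
2. Convert weight loss to g/L, and calculate expected CO2 as 0.482 × starting sugar in g/L.
3. Find the times to 35%, 50% and 80% of that amount, subtracting the time to 2 g/L.
4. Compare those times and the end products by analysis of variance, with fermenters as replicates.

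Then shortlist the fast strains with low acetic acid.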